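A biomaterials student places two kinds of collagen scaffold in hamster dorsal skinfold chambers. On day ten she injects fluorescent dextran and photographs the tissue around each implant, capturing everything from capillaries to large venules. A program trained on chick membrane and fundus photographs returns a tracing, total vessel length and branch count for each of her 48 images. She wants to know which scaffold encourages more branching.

**1. The usual check is to glance over the tracings and confirm that lengths are sensible. What does that miss?**

It misses false junctions inside thick vessels. On unfamiliar images, the program can draw one large venule as a net of small vessels. The short links add many junctions and little length, so a convincing tracing of the right length can carry up to about ten times the branches a person would count.

**2. How should she test the counts?**

She first decides whether capillaries count and applies that rule to both methods. From both scaffold groups, she selects regions containing the widest vessels, plus a fine-vessel region. One person marks all their junctions before seeing any tracing.

The decisive step is to follow each wide vessel at high zoom with the tracing on. There should be one centerline, so any loops, parallel tracks or rungs inside the lumen are false. Next she looks for forks marked repeatedly, traced artifacts and missed branches, keeping four separate tallies.

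For identical regions, she calculates automated/manual and plots manual minus automated against the mean of the two, once for branches and once for length. A falling trend means the excess grows with the count and cannot be subtracted as a constant.

**3. When can she compare the scaffolds?**

Relative comparisons may hold if false junctions are uncommon and the ratio is similar in both groups. Otherwise, a scaffold that merely widens venules could appear to promote branching. She should then trace by hand, at roughly twelve minutes per image, retrain the model, or use length after validating it. Evidence for this error is limited and its size in hamsters is uncertain, so her own regions must decide the matter. Dividing by ten is not a valid correction.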